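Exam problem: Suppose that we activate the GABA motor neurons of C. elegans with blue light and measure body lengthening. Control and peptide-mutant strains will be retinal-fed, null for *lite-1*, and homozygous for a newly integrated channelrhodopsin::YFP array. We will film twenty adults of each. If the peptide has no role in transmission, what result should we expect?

Answer: The obvious worry is escape from blue light, but loss of *lite-1* removes that response.

What remains unverified is that the engineered stock is otherwise normal. A background's hidden properties get assigned to whichever gene is being tested. In fission yeast, a stock can quietly acquire an antidote gene, making a working spore killer look feeble.

We should therefore expect equal lengthening only if the array is harmless, or equally harmful in both strains. If it damages mutant neurons more, they should respond less, falsely implicating the peptide in transmission.

Such harm is only a possibility here, but it is known in the egg-laying HSN neurons. Two copies of the transgene *wzIs30* derail their development in some worms, for unexplained reasons, so heterozygotes are assayed instead. Test the new array accordingly. In each genotype, cross homozygous males to otherwise identical array-free hermaphrodites, and compare the fluorescent daughters with homozygotes for neuronal morphology and unstimulated movement. If homozygotes are abnormal, use heterozygotes, confirming that their neurons are intact in both genotypes.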